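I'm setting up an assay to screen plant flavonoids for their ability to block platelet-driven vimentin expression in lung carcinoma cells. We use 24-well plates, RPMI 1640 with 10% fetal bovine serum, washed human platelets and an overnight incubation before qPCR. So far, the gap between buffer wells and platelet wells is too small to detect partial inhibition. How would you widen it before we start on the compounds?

The usual fixes are to add thrombin, use more platelets or drop the serum. Thrombin bypasses activation by tumor cells, which your compounds might block, and the other two leave a possible cause untested. Calcium in the medium can dampen induction, probably by allowing platelets to activate too soon. Try partial chelation with EGTA first.

1. Establish the calcium concentration of your complete medium. RPMI has about 0.4 mM, and serum adds a few tenths. Do not borrow the 2 mM starting dose used for DMEM, which contains about 1.8 mM calcium. Even there, exceeding 3 mM can virtually eliminate induction.
2. Center a series on your own value. If it is 0.7 mM, try 0, 0.35, 0.5, 0.7, 0.9 and 1.2 mM EGTA. Test each with buffer alone, with platelets and with 20 ng/mL TGF-β.
3. Suspend platelets at 3 × 10⁸/mL in PBS plus 0.2% disodium citrate and 1% BSA, and leave them at room temperature.
4. Put 220 µL of new medium on confluent cells.
5. Add EGTA at the last moment, using stock volume = target concentration × final volume ÷ stock concentration. Reaching 0.7 mM in 240 µL takes 1.68 µL of 100 mM stock.
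6. Follow at once with 16 µL of platelets, topping up to 240 µL for 2 × 10⁷/mL.
7. After 18–20 hours, rinse the wells and isolate RNA.
8. Adopt the concentration that gives the most platelet-induced vimentin without shifting the baseline, changing the TGF-β response or loosening the cells.
9. Include wells given 5 µM SB431542 for 30 minutes beforehand to check that the signal runs through TGF-β.

There is little evidence behind this adjustment, and your lower-calcium medium may offer less to gain. Keep EGTA only if it reproducibly beats the zero dose, and redo the series whenever your medium changes.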